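Fluorescent reporters let microbiologists time the stress response of Bacillus cells. The compound CCCP lights them up within minutes, whereas mycophenolic acid takes hours, probably because it drains the cells indirectly. Scored on CCCP's timetable, it seems to do little. Any clock set by a fast responder can make a slow one look inert.

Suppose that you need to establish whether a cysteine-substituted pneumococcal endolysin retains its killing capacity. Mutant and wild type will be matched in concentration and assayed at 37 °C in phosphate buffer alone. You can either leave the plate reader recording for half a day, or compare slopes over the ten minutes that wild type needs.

Early slopes assume that both samples get started equally promptly. With wild type as the CCCP of this experiment, you could be measuring only the mutant's lag and reporting a total loss of function. Such mutants can remain quiet for an hour, then lyse quickly and approach wild-type killing by three hours. Take the long recording.

1. Start near an optical density of 0.6, with enzyme-free controls.
2. Read every minute for at least three hours, and longer if curves are unfinished.
3. Count viable cells against time-matched controls at one and three hours.
4. Correct for control decay, fit a sigmoid, and list lag and maximal rate separately.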